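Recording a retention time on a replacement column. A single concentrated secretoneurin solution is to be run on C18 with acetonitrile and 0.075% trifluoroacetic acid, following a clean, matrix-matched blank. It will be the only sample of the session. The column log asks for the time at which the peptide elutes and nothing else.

1. **Equilibrate and run the planned blank.** This establishes that any peak belongs to your sample.
2. **Inject the solution as prepared.** Carry-over, reported for an acidic peptide of this kind on C18, matters when a concentrated injection adds to a later sample's peak area. Here no sample follows and no area is needed, so extra blanks or a protamine spike would add nothing.
3. **Log the time at the peak apex.** That completes the measurement, so finish with the ordinary wash and store the column.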